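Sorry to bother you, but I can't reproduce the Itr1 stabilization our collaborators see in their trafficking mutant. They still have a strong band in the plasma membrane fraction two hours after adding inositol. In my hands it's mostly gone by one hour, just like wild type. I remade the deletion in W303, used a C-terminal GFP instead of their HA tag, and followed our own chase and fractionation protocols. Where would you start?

First check whether your chase includes cycloheximide and theirs doesn't. Sorting mutants can keep a permease at the surface by recycling it. Cycloheximide can block that for Fur4, making clearance look normal. Itr1 may differ, so chase with and without the drug, ideally using promoter shutoff.

Otherwise, I'd start with the tag. C-terminal GFP can change a transporter's sorting and might send Itr1 to the vacuole by a route your mutant doesn't block. Ask for their wild type, mutant and HA construct, then run their strains beside yours at 0, 1 and 2 hours.

- If their mutant stabilizes Itr1 in your hands, put their HA construct into your strains. Restored stabilization implicates GFP.
- If HA still disappears in your mutant, suspect W303. Confirm by PCR that the deleted ORF is really absent, then work in their background.
- If their mutant fails too, follow their protocol exactly, especially inositol starvation, inositol dose and fractionation.

Meanwhile, image your GFP strains and blot whole-cell lysates. Vacuolar fluorescence and free GFP indicate real degradation, whereas a persistent rim points to your fractionation.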